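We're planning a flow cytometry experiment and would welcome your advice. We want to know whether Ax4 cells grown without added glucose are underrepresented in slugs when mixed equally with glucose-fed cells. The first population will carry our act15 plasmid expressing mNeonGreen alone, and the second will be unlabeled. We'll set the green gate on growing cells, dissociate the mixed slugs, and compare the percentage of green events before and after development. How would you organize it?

First establish that labeled cells still count as green after development. Unfused mNeonGreen expressed from a plasmid in Ax4 can lose most of its fluorescence by the slug stage. Your cytometer would assign those cells to the unlabeled population, making it look as if they had been left out of the slugs. Reports from different labs disagree, so test your line on its own before replacing it.

1. Grow the labeled line under selection in HL5 at 22°C, using your planned glucose condition. Grow untransformed cells without selection, and record both on the cytometer.
2. Wash each in phosphate buffer (12 mM KH2PO4, 8 mM Na2HPO4, pH 6.5) and adjust to 2 × 10^7 cells/mL. Develop them unmixed as 5 μL spots on 2% agar for about 15–24 hours.
3. Invert a piece of agar with slugs onto a coverslip, using one or two 50 μm spacer rings filled with liquid paraffin. Image about ten whole slugs and some growing cells at the same settings, with 488 nm excitation and a 525/50 filter. Subtract untransformed background.
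4. Dissociate other slugs from each unmixed sample and run them with the earlier cytometer settings. Examine all single cells, since gating on green first would hide the loss.
5. If the labeled line remains about as positive as it was during growth, keep it.
6. If it sinks toward background, put Achilles into the same vector, electroporate 1 μg, and repeat these steps. Achilles stays bright in slugs and works with your blue laser. If both labels fade, investigate the promoter, plasmid and detection optics.

Run the mixtures with the label that stays distinct from untransformed cells, and then compare the starting and final percentages.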